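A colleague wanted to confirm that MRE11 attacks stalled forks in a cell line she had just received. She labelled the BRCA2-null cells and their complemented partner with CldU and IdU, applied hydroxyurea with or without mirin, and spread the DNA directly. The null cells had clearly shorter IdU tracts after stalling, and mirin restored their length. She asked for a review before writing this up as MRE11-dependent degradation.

Her reading is sound, and direct spreading was the right assay.

Ordinary fibres can mislead when resection takes only one nascent strand from a reversed fork. The remaining labelled strand keeps the tract looking complete, as appears to happen after RAD52 inhibition. In that setting, permeabilised cells need S1 nuclease treatment to remove the survivor before an unchanged length can be trusted.

These cells, however, lack BRCA2. Their stalled forks lose both nascent strands, so the label itself disappears and degradation shows up without help. The shortening she sees is what that mechanism predicts, and an S1 digest is unnecessary for detecting it.

She should finish the usual analysis. That means measuring IdU in dual-labelled fibres on coded slides, checking unstalled cultures so that slower synthesis is not mistaken for loss, and summarising each independent experiment separately. She can then compare null with complemented cells, and mirin with vehicle. If the pattern holds across repeats, she can report MRE11-dependent fork degradation as planned.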